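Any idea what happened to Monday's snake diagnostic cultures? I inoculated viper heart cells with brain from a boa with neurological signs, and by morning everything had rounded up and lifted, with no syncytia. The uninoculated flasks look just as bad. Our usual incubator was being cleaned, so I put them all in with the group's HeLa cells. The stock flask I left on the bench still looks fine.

They almost certainly overheated. A HeLa incubator runs at 37 °C, while viper heart cells are normally kept at about 28 to 30 °C. The uninoculated flasks dying too, while the bench stock survived, points to the incubator rather than the brain sample.

CO2 could have contributed if you use L-15 or a medium with Hanks' salts in vented flasks, since 5% CO2 makes those too acidic. Check the incubator setting and medium colour. Clear yellow medium would support a pH problem.

Record Monday's run as invalid. Expand the surviving stock at 28 to 30 °C, and freeze some early. Before using the cleaned incubator, let any disinfectant fumes clear, check it with an independent thermometer and try a spare flask overnight. Then repeat from retained brain, ideally stored at minus 80 °C, with uninoculated controls. If there is none left, freeze the inoculated flasks' contents for PCR before discarding anything.

In a neurological boa, I'd request reptarenavirus RT-PCR and histology for inclusions now. Reptarenaviruses can grow without obvious cytopathic effect and do poorly at 37 °C, so the absence of syncytia tells you nothing here. Also let the HeLa users know that diagnostic cultures shared their incubator, so they can decontaminate it.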